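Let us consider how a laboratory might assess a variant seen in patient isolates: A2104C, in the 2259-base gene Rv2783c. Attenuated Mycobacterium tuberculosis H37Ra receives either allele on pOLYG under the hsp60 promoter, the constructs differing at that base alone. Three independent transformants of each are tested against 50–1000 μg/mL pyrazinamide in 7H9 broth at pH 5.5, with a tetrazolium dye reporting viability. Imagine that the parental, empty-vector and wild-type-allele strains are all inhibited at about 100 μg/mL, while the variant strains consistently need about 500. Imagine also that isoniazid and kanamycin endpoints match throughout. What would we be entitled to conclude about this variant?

We begin with what each comparison removes. The empty-vector strain matches the parent, so carrying the plasmid does not alter susceptibility. Three independent transformants agree, so a chance chromosomal mutation, in pncA for example, is a very unlikely explanation. The unchanged isoniazid and kanamycin endpoints argue against a general increase in drug tolerance or an altered response to the dye. Pyrazinamide endpoints are sensitive to pH and inoculum, but all strains share the same acidic broth, and chance differences in inoculum would not consistently favour the variant.

We might wonder whether strong expression from the hsp60 promoter could raise the endpoint by itself. If extra Rv2783c protein were enough, however, the wild-type allele on the same vector and promoter should also protect, and those strains remain inhibited at about 100 μg/mL. The shift follows the single base change, which lies in codon 702. Because each transformant retains its normal chromosomal gene, we also learn that the variant exerts its effect with the wild-type copy present.

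The size of the shift belongs to this expression system and need not be identical in patient isolates. We are entitled to conclude that expressing Rv2783c A2104C is sufficient to confer pyrazinamide resistance in H37Ra, raising the inhibitory concentration roughly fivefold without affecting the other two drugs, which supports treating it as a candidate resistance marker in the clinic.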